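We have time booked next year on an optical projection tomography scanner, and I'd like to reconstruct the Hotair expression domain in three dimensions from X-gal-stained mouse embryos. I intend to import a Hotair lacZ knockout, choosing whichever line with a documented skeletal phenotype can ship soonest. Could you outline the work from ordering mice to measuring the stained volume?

Choose the line by its breakpoints and staining record, because the scanner can only reconstruct what the allele reports. The 2.3 kb replacement from exon 1 and the 0.43 kb replacement from exon 2 share a tail vertebra phenotype, yet only the latter reports Hotair faithfully. Ordering by phenotype could leave you with nothing useful to scan.

1. Request the allele map, and confirm that it is the working exon 2 design in its entirety, with exon 1 and intron 1 retained.
2. Mate carriers to wild-type mice and harvest at about day 12.5. Don't screen the imported animals by staining major adult organs, which are blank even in this line.
3. Stain heterozygous and wild-type embryos together. Under a dissecting microscope, carriers should show blue tail buds and genital tubercles.
4. Postfix, embed in agarose and clear with a protocol that preserves the X-gal product.
5. Scan and reconstruct, then segment every embryo with one threshold set against wild-type background. Multiply positive voxels by voxel volume.

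Order the exon 2 line even if it ships later.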